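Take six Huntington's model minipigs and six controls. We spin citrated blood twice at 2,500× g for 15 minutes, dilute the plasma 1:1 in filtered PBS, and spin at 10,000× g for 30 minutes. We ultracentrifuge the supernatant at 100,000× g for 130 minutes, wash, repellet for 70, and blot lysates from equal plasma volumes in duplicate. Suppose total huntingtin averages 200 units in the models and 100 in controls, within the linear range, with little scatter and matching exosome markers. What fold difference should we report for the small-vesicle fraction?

Dividing 200 by 100, we get twice as much total huntingtin in the models as in the controls. The signals are within the linear range, the animals agree closely, and the matching exosome markers argue against our simply having recovered more vesicles from one group.

We would have to reconsider if larger particles supplied much of the final pellet, since blood cells and their fragments also contain huntingtin. However, two spins at 2,500× g remove cells and nearly all platelets, and 30 minutes at 10,000× g, with the viscosity lowered by dilution, removes the remaining debris and most large vesicles. To create the difference, the few large particles that escape would have to carry as much extra huntingtin as the entire control pellet. With both groups cleared in the same way, that is implausible.

We therefore report a 2.0-fold higher level of total huntingtin in the models' small-vesicle fraction per volume of plasma, averaging the duplicates to give six values per group.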